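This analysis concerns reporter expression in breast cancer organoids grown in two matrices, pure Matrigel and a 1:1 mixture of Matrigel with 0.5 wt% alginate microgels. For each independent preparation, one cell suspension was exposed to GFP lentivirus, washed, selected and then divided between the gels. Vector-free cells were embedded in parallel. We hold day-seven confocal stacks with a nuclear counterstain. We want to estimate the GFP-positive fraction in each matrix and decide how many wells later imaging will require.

The analysis will be an ordinary paired comparison of proportions. Matrix composition strongly affects labeling when lentivirus is added after gelation, because set Matrigel admits almost none while the microgel composite allows most organoids to be labeled. Here, exposure and washing preceded embedding. The vector never had to cross either gel, so no adjustment for access is needed, and we expect similarly high labeling in both.

1. We will segment organoids using the nuclear channel, so that inclusion does not depend on GFP. The same size and image quality criteria will apply to both matrices.
2. We will set the positivity threshold from vector-free organoids in the corresponding matrix, before examining the labeled samples.
3. For each well, we will divide positive organoids by all imageable organoids. We will separately score the fraction of labeled cells within each organoid, since a positive organoid need not be uniformly labeled.
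4. We will record depth and compare similar depth ranges, because deep organoids can grow poorly and appear dimmer.
5. We will average wells within each preparation and matrix, then report the mean paired difference with a 95% confidence interval. The independent preparation will be the unit of replication.
6. We will calculate future wells as labeled organoids needed divided by the product of imageable organoids per well and the observed positive fraction, rounding up. Each matrix will use its own measured values.

If labeling is low in both gels, we will review transduction, selection and reporter silencing. If the gels differ, we will examine growth, survival and imaging conditions. Equal labeling will support using either matrix with prelabeled cells. It will not be presented as evidence about delivery through set gel, which this design does not test.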